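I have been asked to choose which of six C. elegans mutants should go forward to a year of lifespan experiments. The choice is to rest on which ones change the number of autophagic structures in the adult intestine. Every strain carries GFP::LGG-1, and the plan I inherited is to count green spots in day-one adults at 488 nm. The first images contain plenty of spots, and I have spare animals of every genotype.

Most people would threshold live images, but autofluorescent gut granules would be counted too, and I might select mutants that merely alter granules.

I will instead fix rinsed worms briefly in 95°C water without levamisole, then cool them promptly. This nearly erases granule fluorescence, while reporters anchored in autophagic membranes generally persist. Soluble signal is poorly preserved, so I will count only puncta.

Evidence is thin, so before ranking anything I will compare fixed and live siblings at identical settings. Untagged guts should darken, and tagged puncta in granule-free regions should keep their pattern and brightness.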